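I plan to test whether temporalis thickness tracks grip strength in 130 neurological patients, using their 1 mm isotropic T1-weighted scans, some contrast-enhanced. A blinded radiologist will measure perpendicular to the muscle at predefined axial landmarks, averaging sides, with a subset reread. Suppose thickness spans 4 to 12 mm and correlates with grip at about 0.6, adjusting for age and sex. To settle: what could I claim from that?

The scans mix enhanced and unenhanced images, and gadolinium brightens the vessels beside temporalis, which could nudge caliper placement. However, the muscle is bounded by dark cortical bone and by fascia and fat, which remain visible either way, so any shift should be a fraction of a voxel. A 4 to 12 mm range implies a standard deviation of roughly 2 mm. Even a 0.5 mm offset in half the patients would add only about 0.06 mm² to a variance near 4 mm². That could neither create nor appreciably weaken a correlation of 0.6, even if weaker patients received contrast more often.

I could therefore claim that temporalis thickness is moderately to strongly associated with grip strength in these neurological patients, independently of age and sex. With 130 patients, the 95% confidence interval is roughly 0.48 to 0.70, and thickness accounts for about 36% of the grip variance remaining after adjustment. That supports thickness on routine MRI as a useful marker of muscle strength, though not a precise predictor of an individual's grip.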